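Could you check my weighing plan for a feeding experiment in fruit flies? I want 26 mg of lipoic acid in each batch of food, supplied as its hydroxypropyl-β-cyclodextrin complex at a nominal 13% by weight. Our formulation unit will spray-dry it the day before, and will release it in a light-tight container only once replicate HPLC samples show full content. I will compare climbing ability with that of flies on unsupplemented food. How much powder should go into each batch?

Use 200 mg per batch, just as the nominal loading implies.

The time to distrust that calculation is when lipoic acid has been ball-milled with this cyclodextrin. At 30 Hz for 10 to 20 minutes, a gram-scale batch can end up about a third low in drug while passing the usual solid-state checks. Whether the missing part breaks down or remains in the mill is unresolved.

Your material will be spray-dried, a process that keeps essentially all of the drug. It will also be fresh, shielded from light and released on a direct measurement of content. That gives you every reason to take 13% at face value. Adding an allowance for loss would simply overdose the flies.

Here is how I would proceed.

1. Divide the drug you need by its weight fraction. For you, that is 26 mg divided by 0.13, or 200 mg of powder.
2. Weigh it on an analytical balance. This powder flows very poorly, so use a spatula and allow a little extra time.
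3. Dissolve it in a measured volume of water, and use part of that volume to rinse the weighing boat. It should dissolve rapidly.
4. Stir the solution thoroughly into food that has cooled but has not yet set, keeping the final volume the same across batches.
5. Give the control food the same amount of water and 174 mg of the cyclodextrin alone, so that the carrier is matched.
6. Close the stock container promptly and store both powder and prepared food in the dark. Complexation leaves lipoic acid sensitive to light.

Record the lot number and its release certificate with your climbing data. You have no need for a different preparation or a correction factor, so go ahead with 200 mg.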